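Many treatments have a best dose, beyond which they undo their own work. Microbiologists who deliver gene-editing DNA by bacterial mating can add so many donor cells that they recover fewer edited recipients. The usual vectors lack the natural signal that discourages further mating, and recipients can die of the repeated contact.

Something similar happens when environmental bacteria are tested for mutation under ultraviolet light. A strain that yields plenty of mutants after a brief exposure may show no increase after a long one, probably because too few survive. In both cases, what gets counted must first withstand the treatment that creates it.

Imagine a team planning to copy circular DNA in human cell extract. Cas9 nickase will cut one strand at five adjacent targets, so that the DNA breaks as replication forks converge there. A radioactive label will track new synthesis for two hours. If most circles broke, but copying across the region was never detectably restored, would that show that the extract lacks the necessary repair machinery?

The five targets are this team's crowd of donors, or its long exposure, and repaired circles are its survivors. Nothing dies in an extract, so the mechanism must differ, but working machinery could still be reported missing.

In frog egg extract, five tandem targets break about four circles in five and leave no detectable completion. One target breaks fewer but allows repair. Cas9 probably clings to the DNA and bars access. Before trusting a negative in human extract, the team should therefore try one target, with about six replicates and a non-cutting Cas9 control. They should measure the fraction of circles broken, f, and look for synthesis above 1 − f/2 of control, the level expected with no repair at all.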